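Fewer Toxoplasma parasites glide when one of their kinases carries a fluorescent degradation tag, even before degradation is switched on. Bulk is the probable culprit. Destroying the kinase then makes gliding no worse, which hides its contribution.

An antibody can suffer the reverse problem and gain an interaction. Coupled to a certain short peptide, it stains immune cells that lack its receptor, because the cargo sticks to them. The mechanisms differ, but each time an accessory shapes a result attributed to its carrier.

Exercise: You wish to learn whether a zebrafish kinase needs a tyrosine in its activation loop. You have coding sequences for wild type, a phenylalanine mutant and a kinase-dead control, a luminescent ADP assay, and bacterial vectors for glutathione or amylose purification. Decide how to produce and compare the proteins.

Solution: Either vector adds an accessory, GST or MBP. It might hinder the mutant, as the parasite's tag seems to hinder its kinase, or contribute something, as the peptide does. The tyrosine would then look more or less necessary than it is.

For zebrafish this is only a possibility to check. In a plant kinase, however, one such mutant can function with MBP and scarcely function with GST, while wild type gives no warning under either. Replication and a second readout cannot expose this.

Use both vectors for all three proteins. Strip the tag from part of each batch, assay equimolar enzyme in the linear range, and compare each mutant with its matching wild type after subtracting the dead control. Declare the residue required or dispensable only if all formats concur.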